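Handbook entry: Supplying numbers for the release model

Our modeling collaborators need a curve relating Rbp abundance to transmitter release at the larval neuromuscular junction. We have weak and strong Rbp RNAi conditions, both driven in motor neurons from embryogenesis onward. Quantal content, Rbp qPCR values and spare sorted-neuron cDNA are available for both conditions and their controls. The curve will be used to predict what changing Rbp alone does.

1. Before fitting, assay unc-13, cac and Rim in the spare cDNA. Chronic Rbp RNAi can roughly halve unc-13 mRNA and lower the other two, so an Rbp-only curve could absorb their effects.

2. Confirm that controls match for driver, transgenes and insertion site, because background differences can mimic regulation.

3. Compute E^(control Ct − knockdown Ct), with E the amplification factor per cycle. Correct for input by dividing by the geometric mean of that quantity for stable references, such as αTub84B and EF1α.

4. Hold a partner constant in the model only if its confidence interval excludes a meaningful loss. A nonsignificant result may simply be imprecise.

5. Stain for any lowered partner and sum its intensity within each Brp-marked active zone, since release depends on synaptic protein.

6. If partners fall, label the curve as a combined perturbation. Check an independent hairpin or mutant to address off-target silencing.

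7. In that case, withhold Rbp-only predictions until you have restored the partners or found a perturbation that spares them. Their share of the release defect is unproven, and fitting cannot separate quantities that fall in step.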